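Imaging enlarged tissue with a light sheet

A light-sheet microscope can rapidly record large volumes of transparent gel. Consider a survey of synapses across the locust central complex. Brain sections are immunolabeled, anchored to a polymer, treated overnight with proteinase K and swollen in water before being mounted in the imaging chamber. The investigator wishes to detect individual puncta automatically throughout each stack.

Such images arise from fluorophores that survive gelation and digestion and are then spread through dozens of times their original volume. Gentle illumination cannot undo either effect, so faint puncta may escape detection. Digested specimens, however, can still accept antibodies. Between digestion and swelling, wash with PBS and repeat the primary and then the secondary incubation, washing after each and allowing at least four additional days. The gain can be substantial, but it is not well quantified and may depend on the epitope. Verify it against gels stained once and controls lacking any primary.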